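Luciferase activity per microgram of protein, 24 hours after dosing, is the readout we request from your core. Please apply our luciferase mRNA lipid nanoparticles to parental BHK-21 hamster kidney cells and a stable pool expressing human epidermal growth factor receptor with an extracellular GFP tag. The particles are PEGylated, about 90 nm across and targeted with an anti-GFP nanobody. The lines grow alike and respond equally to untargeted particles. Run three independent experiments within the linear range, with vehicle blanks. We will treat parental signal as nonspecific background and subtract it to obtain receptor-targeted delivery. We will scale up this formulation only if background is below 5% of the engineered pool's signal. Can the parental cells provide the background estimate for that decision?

So the parental cells have to show what these same particles would do in the engineered pool if the tag weren't there to bind. My first thought is that BHK-21 cells may have some EGF receptor of their own, which would put targeted uptake into the background. But the nanobody recognises GFP, and the parental cells have none, so a hamster receptor gives it no target.

Could the engineered pool simply take up more of everything? Extra receptor might alter endocytosis or translation. Then again, the lines grow alike and respond equally to untargeted particles, which tests the whole route from uptake to luciferase. Any stickiness added by the nanobody, or uptake through adsorbed serum proteins, is represented too, since both lines get the same targeted formulation. And GFP won't glow in a luminescence assay without excitation light.

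Now, does anything run out? If the engineered cells cleared much of the dose through the receptor, fewer particles would remain for nonspecific entry, and the parental cells would overstate the background. That errs on the cautious side, and near your cutoff it could shift the subtracted result by only a few percent. Receptors could also saturate while nonspecific uptake kept climbing, but you've specified the linear range, and that would be a real loss of selectivity which the parental cells would correctly report. Likewise, weak expressers in the pool would lower the targeted signal without invalidating the background.

Can we resolve 5%, though? That asks for a twentyfold difference, and luciferase assays span several orders of magnitude, with the vehicle blanks showing where the floor is. Even a 20% error on a background of 3% moves it only between 2.4% and 3.6%, and three independent experiments will show how firmly the result sits on one side of the threshold.

None of that undermines the comparison. Yes, the parental cells can provide the background estimate for your scale-up decision, and I'd run it as requested.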